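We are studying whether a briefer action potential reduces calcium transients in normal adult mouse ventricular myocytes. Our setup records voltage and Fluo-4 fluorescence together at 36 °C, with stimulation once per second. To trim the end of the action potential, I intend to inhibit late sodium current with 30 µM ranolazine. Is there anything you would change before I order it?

Order eleclazine and use it at 10 µM. Ranolazine at your concentration is likely to lengthen mouse APD90 despite blocking late current. Mice have little IKr, but the drug presumably affects other currents too. Eleclazine is more selective and shortens APD90 even in normal cells, suggesting that their basal late current matters. Support for this is still slim, so run a pilot alongside time-matched vehicle. Confirm block in voltage clamp, and check that 100 × (drug APD90 − baseline APD90)/baseline APD90 is negative before interpreting any calcium changes.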